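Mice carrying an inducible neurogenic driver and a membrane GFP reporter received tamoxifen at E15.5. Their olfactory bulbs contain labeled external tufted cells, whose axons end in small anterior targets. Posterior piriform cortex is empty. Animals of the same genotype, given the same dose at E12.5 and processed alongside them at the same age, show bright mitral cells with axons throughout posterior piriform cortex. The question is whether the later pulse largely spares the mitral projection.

Start by confirming that this reporter can show mitral axons in the empty target. The E12.5 animals establish that it can.

The reason this settles the matter follows from how an image forms. A neuron must recombine, and its axon must then carry enough reporter to be seen. For one cell type, approximately,

S = N × r × d,

where S is axonal signal above background, N is the number of neurons supplying the target, r is the fraction recombined, and d is detectable signal per recombined neuron.

When a reporter barely works in a cell type, d is near zero and the target stays empty whatever r may be. Wherever that remains possible, the induction should be repeated with a different reporter. Here, the same reporter and processing give bright mitral axons, so both N and d are substantial. The low signal after E15.5 induction therefore points to low r.

Map the targets as usual and conclude that the later pulse largely spares the mitral projection. This conclusion needs no additional cross.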